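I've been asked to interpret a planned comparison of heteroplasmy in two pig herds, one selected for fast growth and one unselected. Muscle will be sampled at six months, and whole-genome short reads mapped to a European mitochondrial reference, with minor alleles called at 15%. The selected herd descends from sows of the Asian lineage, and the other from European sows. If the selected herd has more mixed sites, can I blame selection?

The herds differ in a second respect, and it enters the measurement itself: one is less like the sequence used to read both. When a number climbs with an incidental trait, the group richest in that trait gets singled out. I think of biodiversity maps that weight species by the inverse of their range. Scant collecting shrinks the recorded ranges, and false centres of rarity appear.

My equivalent of scant collecting is maternal distance from the reference. That it pushes counts upward is something I know from donkeys, where deep coverage, strict mapping quality and a 15% threshold fail to stop it. In pigs it's a suspicion, but it predicts exactly the result I'd be calling a cost of fast growth.

Since another lineage's reference can manufacture heteroplasmy, I'll remap before counting or excluding anything. I need complete references near the Asian and European roots, with every pig run against each under the same settings. If each herd gains mixed sites on the other's reference, that's evidence of bias. The comparison I report will use own-lineage alignments. A gap that closes points to an artifact, while one that survives still needs checking for nuclear copies, contamination and real lineage differences before I mention selection.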